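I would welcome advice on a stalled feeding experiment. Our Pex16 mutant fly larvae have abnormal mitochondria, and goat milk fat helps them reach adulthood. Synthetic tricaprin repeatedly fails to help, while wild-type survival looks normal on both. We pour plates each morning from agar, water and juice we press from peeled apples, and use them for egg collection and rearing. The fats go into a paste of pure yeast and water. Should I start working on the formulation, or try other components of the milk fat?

You can go straight to troubleshooting the supplement. I would hold off if your larvae ate or touched nipagin, because that preservative can harm mitochondria and hide a synthetic fat's benefit even when the natural fat rescues. Your plates and paste contain no such additive, so there is nothing to remove. Take the result as a lack of rescue by this preparation at this dose, and proceed in this order.

1. Put limits on the negative result. Subtract mean survival on plain paste from mean survival with tricaprin, and calculate a confidence interval with plates as replicates. Add plates if a worthwhile benefit still fits the data.

2. Verify the material. Check its identity, purity and storage history, and obtain a fresh lot if anything is doubtful.

3. Check the dose. Measure how much capric acid your effective milk fat diet supplies, then try tricaprin at half, equal and double that amount. Include plain paste and milk fat, and run wild-type larvae alongside to catch toxicity. Begin with at least five plates of 25 newly hatched larvae for each condition.

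4. Measure delivery. Dyed paste will show whether the larvae are eating. Fatty acid analysis after their guts have cleared can help show absorption, although rapid metabolism may keep levels low. Reformulate if these checks point to poor delivery. A fat being solid at rearing temperature does not establish that.

5. Widen the search if adequately delivered tricaprin still fails. Fractionate the milk fat and feed the fractions separately and recombined, at their original proportions. Another component, or several together, may be responsible.

6. Compare any successful candidate directly with whole milk fat. Beating plain paste shows that it is sufficient for some rescue under your conditions. To argue that it explains the whole effect, you also need a comparable benefit at the amount the milk fat provides.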